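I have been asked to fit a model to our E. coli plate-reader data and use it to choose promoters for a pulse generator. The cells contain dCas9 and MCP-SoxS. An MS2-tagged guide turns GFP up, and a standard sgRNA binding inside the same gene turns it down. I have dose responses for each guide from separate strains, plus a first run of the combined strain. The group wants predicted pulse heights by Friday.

My first thought is to multiply the two response curves, but that assumes each guide gets its dCas9 independently. The activator's share is roughly Ka·A/(1 + Ka·A + Kr·R), where A and R are the free activating and repressing guide concentrations and Ka and Kr are their affinities. A plain sgRNA seems to have much the larger affinity, so even leak could flatten the pulse. My fit would mistake lost activation for strong repression.

I will therefore ask for the repressing spacer to be moved onto the activator's MS2 scaffold before I choose promoters. It should still block transcription from inside the gene, despite recruiting SoxS. We will need enough MCP-SoxS for both guides, moderate guide expression and little leak.

The affinity difference is inferred, and labs disagree on the severity, so I want both versions measured with neither guide, each alone and both induced. I also need controls lacking the repression site, where inducing the repressor should leave activation unchanged. Once the rebuilt strain passes that test and still represses, I will fit its curves.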